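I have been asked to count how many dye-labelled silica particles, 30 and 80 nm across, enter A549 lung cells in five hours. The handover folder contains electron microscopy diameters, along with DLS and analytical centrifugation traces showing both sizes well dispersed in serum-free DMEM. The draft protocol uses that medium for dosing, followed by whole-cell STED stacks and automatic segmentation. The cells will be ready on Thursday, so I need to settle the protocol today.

I will switch the dosing medium to DMEM with 10% fetal bovine serum, adding particles just before use. Those clean traces cannot tell me what happens at a membrane, where silica without serum can gather into agglomerates micrometres wide. They would saturate our detectors and resist watershed splitting, while dimming the laser would cost me the single particles. My dispersion test will therefore be one exposed coverslip per size, especially as the evidence behind this approach is narrow. Distinct spots mean I can continue, and large surface clumps mean trying a lower dose.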